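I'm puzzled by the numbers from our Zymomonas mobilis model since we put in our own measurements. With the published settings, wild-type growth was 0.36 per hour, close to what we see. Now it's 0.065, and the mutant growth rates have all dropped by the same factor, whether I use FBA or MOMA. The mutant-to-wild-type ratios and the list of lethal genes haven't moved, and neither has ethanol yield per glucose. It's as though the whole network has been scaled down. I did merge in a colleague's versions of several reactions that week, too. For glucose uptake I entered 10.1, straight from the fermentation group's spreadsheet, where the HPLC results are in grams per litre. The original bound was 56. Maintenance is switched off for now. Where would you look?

Look at the glucose units first. The model expects mmol per gram dry weight per hour, and 10.1 g of glucose is 56 mmol. Your growth also fell by just that factor: 0.36 times 10.1/56 is 0.065. With maintenance off and glucose limiting, FBA and MOMA solutions scale with uptake, leaving ratios, yields and lethality unchanged.

1. Ask the fermentation group what the 10.1 represents. If it is grams per gram dry weight per hour, divide by 0.180 and enter 56.1, keeping the model's uptake sign convention.
2. If it is really a concentration or volumetric rate, calculate specific uptake. Plot glucose consumed against dry biomass during exponential growth, both in grams per litre, multiply the slope by growth rate, and convert to mmol.
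3. Rerun the merged model with 56. Getting 0.36 back clears your colleague's reactions of causing the drop. Otherwise, compare them with the originals, starting with any biomass changes.

Recalculate the wild-type reference before repeating MOMA, and check any other values from that spreadsheet, such as ethanol at 0.046 g per mmol. Fix the units before restoring maintenance, which would distort the results badly at such low uptake.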